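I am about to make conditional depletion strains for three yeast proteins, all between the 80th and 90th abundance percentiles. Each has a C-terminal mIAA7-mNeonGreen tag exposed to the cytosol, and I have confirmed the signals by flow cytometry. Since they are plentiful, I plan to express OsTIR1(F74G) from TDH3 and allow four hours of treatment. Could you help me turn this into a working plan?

Fluorescence falls in these experiments because auxin lets the receptor connect your tagged protein to a ubiquitin ligase. Moderate receptor levels already do this efficiently. TDH3 offers no advantage, and it can increase both untreated degradation and the final residue. Surplus receptor may occupy target and ligase separately, although that explanation is unproven.

Integrate the receptor under ADH1 instead, and sample much earlier. Your proteins could be about 90% gone at 30 minutes and over 95% gone at 60.

Give growing cultures 0.5 µM adamantyl-auxin and read the signal, F, at 0, 15, 30, 60, 90 and 120 minutes. Also read untagged cells, B, and tagged cells lacking receptor, N. The fraction remaining is (F(t) − B)/(F(0) − B), while basal loss is 1 − (F(0) − B)/(N − B).

Check each protein, since these expectations come from a handful of targets. If one levels off above 10%, compare ADH1 with the weaker RNR1 promoter before adding receptor. Keep whichever leaves less protein at your assay time with tolerable basal loss.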